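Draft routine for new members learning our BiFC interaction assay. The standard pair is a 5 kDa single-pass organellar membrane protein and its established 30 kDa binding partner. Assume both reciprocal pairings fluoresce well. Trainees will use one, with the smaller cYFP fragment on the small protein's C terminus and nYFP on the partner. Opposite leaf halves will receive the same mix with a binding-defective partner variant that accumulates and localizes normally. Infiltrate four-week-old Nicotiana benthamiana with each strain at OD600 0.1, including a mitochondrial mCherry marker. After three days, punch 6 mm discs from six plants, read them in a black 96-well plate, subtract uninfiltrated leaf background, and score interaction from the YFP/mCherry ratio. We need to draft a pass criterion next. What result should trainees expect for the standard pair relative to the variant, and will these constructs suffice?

Let's first ask whether the tag could spoil the small protein. A typical cYFP fragment is 7 to 10 kDa, larger than its host, so it could disturb targeting or end up across the membrane from nYFP. But both reciprocal pairings fluoresce well, so the fragments evidently accumulate and meet. We gain little by adding another orientation.

Could the plate reader mislead us? A 6 mm disc nearly fills a standard well and averages over thousands of cells. Subtraction removes most leaf background, mCherry corrects for much of the variation in transformation, and opposite halves control for leaf age and plant. Any cells missing a construct should be equally common on both sides.

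The more serious concern is that YFP fragments assemble on their own, almost irreversibly, and membranes crowd them. If we assume 100 molecules per square micrometer within a 10 nm layer, the local concentration is about 17 µM, so we should not expect a dark control after three days. To erase the contrast, however, chance encounters would have to capture nearly as much of the limiting fragment as binding does. That depends on expression, turnover and whether the partner is also confined to that membrane, none of which we know. It remains a risk, but nothing given makes it the expected result. Our variant accumulates and localizes normally, so it measures exactly this background, which a free fragment or unrelated protein would do less well.

We should therefore expect a clearly higher YFP/mCherry ratio for the standard pair, with the variant probably above uninfiltrated leaf, and these constructs should suffice. We can be fairly confident of the direction, though not of the fold difference. Let's draft the pass as a higher ratio in at least five of six plants, with the 95% confidence interval for the paired fold difference lying above one, and have an experienced member run the routine once to confirm that this is attainable before we grade trainees.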